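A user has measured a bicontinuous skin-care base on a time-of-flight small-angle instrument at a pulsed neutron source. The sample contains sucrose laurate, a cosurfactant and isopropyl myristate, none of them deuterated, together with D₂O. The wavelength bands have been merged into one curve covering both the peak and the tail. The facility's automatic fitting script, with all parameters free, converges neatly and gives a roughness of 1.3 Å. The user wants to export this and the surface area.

The telling detail is a very small roughness obtained with hydrogenous sucrose headgroups against D₂O. Such heads probably contribute a q⁻² film signal that counteracts the damping in I = Kq⁻⁴exp(−q²t²), lowering t and inflating S/V. The effect belongs to the sample, so time-of-flight collection does not avoid it. Confirming the proposed cause would take contrast variation.

1. Refit with the background fixed independently, because a free background can conceal the excess.

2. Inspect q⁴exp(q²t²)I versus q using the subtracted data. Look for a level region past the peak, varying background and t sensibly without shrinking the range.

3. Fit the peak alone with Teubner–Strey to obtain the spacing d and correlation length ξ.

4. Compute S/V = πφ(1−φ)K/∫q²I dq, where φ is oil's share of the oil-plus-water volume. Suspect overestimation if (d/2)(S/V)/[φ(1−φ)] clearly exceeds 6–7.

If the plot is level, export both values as apparent, without claiming a sharp interface. If a shoulder or rise persists, export d and ξ, drop t, and omit S/V or mark it as a probable overestimate.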